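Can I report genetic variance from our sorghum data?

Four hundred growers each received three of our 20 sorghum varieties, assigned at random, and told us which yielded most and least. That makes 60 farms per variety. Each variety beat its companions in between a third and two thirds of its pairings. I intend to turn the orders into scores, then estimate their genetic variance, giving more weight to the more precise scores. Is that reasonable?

Rankings carry information about distance through the occasions when a weaker variety beats a stronger one. Those become scarce when genetic SD reaches about twice the residual SD. With limited replication, the top and bottom entries then receive almost no weight, and genetic variance is understated. However, all your varieties win and lose at least a third of their pairings, so your plan is sound.

Obtain the scores from a Thurstonian model, setting the normal residual variance to one and a reference variety to zero. Invert the observed information to get covariances, and convert them to quasi-variances q, so that qi + qj approximates the variance of each difference. This keeps the weights nearly independent of your reference. Run REML on the scores with an intercept, random variety effects and weights 1/q.

Report that variety variance as it stands, in units of residual variance. For Cullis heritability, divide the mean prediction error variance of variety differences by twice the genetic variance and subtract from one. Values under about 0.25 are unreliable and may be too high.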